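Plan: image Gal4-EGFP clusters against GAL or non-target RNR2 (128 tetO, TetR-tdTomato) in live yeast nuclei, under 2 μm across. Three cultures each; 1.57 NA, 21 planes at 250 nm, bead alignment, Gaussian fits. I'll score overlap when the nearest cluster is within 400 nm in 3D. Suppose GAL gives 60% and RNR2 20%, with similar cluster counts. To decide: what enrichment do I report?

Report a threefold enrichment of Gal4 cluster overlap at GAL relative to RNR2: 60% versus 20%, a difference of 40 percentage points.

Does the poorer resolution along the optical axis distort that comparison? The distances are measured between fitted centres, which can be located much more precisely than the width of the spots. With 250 nm steps and reasonable signal, I would estimate errors of a few tens of nanometres laterally and roughly 50 to 100 nm axially, well inside the 400 nm cutoff. Bead alignment handles the systematic offset between colours. The remaining error will move some borderline pairs across the threshold, but both loci have the same label, optics and scoring. To manufacture a 40-point gap, errors would have to be comparable to the cutoff and much worse at RNR2, and nothing in this design would do that. If anything, shared error loses a few true GAL overlaps and slightly reduces the contrast.

The RNR2 value also makes geometric sense. A sphere of radius 400 nm occupies about 0.27 μm³, against roughly 3 to 4 μm³ for the nucleus. Each randomly placed cluster therefore has roughly a 7 to 9% chance of being scored, and two or three would give about 20%. Since cluster counts are similar in the two strains, RNR2 is a fair measure of that background proximity.

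I will calculate the overlap fraction for each culture and use those three values per locus to put an interval on the ratio. The result will read: “A Gal4 cluster lay within 400 nm of GAL three times as often as it did of the non-target RNR2 locus (60% versus 20%).”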